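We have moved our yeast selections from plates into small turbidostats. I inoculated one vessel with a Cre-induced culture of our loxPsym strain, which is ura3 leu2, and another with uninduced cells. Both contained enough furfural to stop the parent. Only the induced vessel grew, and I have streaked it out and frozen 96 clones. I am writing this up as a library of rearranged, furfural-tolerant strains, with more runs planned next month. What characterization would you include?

Measure the rearranged share of those clones, and make future runs select for a record of Cre activity along with furfural tolerance. Your clear vessel shows only that growth needed induction. Within the induced vessel, cells that escape recombination also escape its damage and may dominate. Most clones could be unrearranged, although evidence on the proportion is thin and may not transfer to liquid culture.

Choose clones at random and run PCR across loxPsym sites to obtain the positive fraction, p. Sequence several negatives, inspecting split reads and coverage, to obtain their rearranged fraction, q. Report p + (1 − p)q with counts and uncertainty, noting that clones from one vessel may be siblings. Call untested clones candidates.

Before next month, integrate convergent URA3 and LEU2 genes, both lacking start codons, between opposed wild-type loxP sites after a single promoter and start codon. Cre inversion makes cells Leu+. Choose the induction time from switching and viability measurements, then feed leucine-free furfural medium. Keep genotyping afterward, because a flipped cassette does not guarantee changes elsewhere.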